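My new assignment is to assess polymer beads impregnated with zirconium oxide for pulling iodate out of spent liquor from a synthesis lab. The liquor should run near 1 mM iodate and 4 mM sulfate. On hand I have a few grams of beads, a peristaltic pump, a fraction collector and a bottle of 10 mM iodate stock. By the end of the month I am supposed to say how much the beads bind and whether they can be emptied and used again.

The stock is tempting, but it could give me two wrong answers. Plain amorphous zirconium oxide binds much more from pure 10 mM iodate than from a dilute feed with sulfate, up to around tenfold. It also keeps 10 to 20 percent of the pure load after alkali, while usually releasing all of the mixed one. I cannot assume the beads match the plain oxide, though I should watch for the same pattern.

So I will pump actual liquor, pH unchanged, through 0.2 g until effluent iodate reaches the feed level. Next come about 15 mL of water and then 0.1 M NaOH until nothing much elutes. Fed minus effluent minus rinse gives bound iodate, and eluted over bound gives recovery. If that comes up short, I will have the beads analyzed for iodine.

Provided the polymer tolerates it, I will recondition with a wash, 0.1 M HCl to matching inlet and outlet pH, and a quick rinse. I will do four rounds, list round one separately, and base my answer on rounds two to four.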